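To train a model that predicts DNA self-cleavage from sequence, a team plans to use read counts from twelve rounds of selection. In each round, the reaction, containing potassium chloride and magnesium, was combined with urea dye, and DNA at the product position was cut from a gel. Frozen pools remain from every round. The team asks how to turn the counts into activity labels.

**What is the usual approach, and its flaw?**

Enrichment is taken as activity, but carried-over salt can fold uncut guanine-rich strands so they migrate with product. The model could learn folding.

**What must precede labelling?**

Verify cutting. Elute the band, heat without salt, and rerun immediately beside markers. Strands returning to full length are intact.

**What if those dominate?**

Reselect from an early pool. Each round, add excess EDTA, ethanol-precipitate, wash with 70% ethanol, and dissolve in salt-free 7 M urea with EDTA. Heat at 90 °C for five minutes and load immediately, because refolding takes only minutes.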